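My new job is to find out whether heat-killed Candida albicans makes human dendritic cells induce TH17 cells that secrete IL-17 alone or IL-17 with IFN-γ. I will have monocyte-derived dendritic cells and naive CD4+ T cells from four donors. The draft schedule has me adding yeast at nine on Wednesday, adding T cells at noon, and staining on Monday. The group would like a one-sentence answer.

Nine to noon is just 3 h of priming, and that would largely choose my answer for me. I'd expect IFN-γ in some three quarters of the IL-17+ cells, yet the same yeast gives about a fifth after 48 h. Dendritic cells used so early don't provide enough active TGF-β to curb IFN-γ.

So I'll start the main priming on Monday at noon and keep Wednesday morning's cells as the control. Both get identical washes and go in with T cells at 1:1 on Wednesday at noon, which preserves my five-day readout.

Before crediting any co-production to Candida, I need to see whether 20 ng/ml active TGF-β1 reverses it in the 3 h co-cultures. That should leave around a fifth. For the opposite direction, I'll put 5 µg/ml anti-TGF-βRII into some 48 h co-cultures, which should push them to around two thirds.

For each donor I'll record total IL-17+ frequency and the share making IFN-γ. Which schedule better mirrors infection is an open question, so my sentence will be about these cultures. It will lead with the 48 h result and name both priming times.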